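A microscopist would naturally assume that fluorescent dextran, a sugar polymer, spreads passively through a cell. In early worm embryos, however, it gathers around the division spindle, for unknown reasons. Dividing a protein's signal by dextran's can therefore erase real enrichment.

Mouse geneticists similarly trust DNA inserted to mark a gene for later deletion. In one Atf4 allele, the insertion already disables the gene, so deletion seems to change nothing. Both references do the very thing being measured.

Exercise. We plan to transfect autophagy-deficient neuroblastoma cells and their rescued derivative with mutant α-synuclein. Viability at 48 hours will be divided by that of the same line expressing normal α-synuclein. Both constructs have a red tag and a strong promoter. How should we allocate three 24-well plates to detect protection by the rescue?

Solution. Normal α-synuclein, like dextran or the insertion, is presumed harmless, yet cells with poor protein disposal may die from overexpression itself. Only the deficient line's denominator would fall, lifting its ratio towards one and hiding both vulnerability and rescue. Replication cannot repair that.

Such control toxicity occurs in a fibroblast knockout. Here it is a suspicion, which the layout should test. Use each plate for an independent transfection, giving both lines triplicates of reagent without DNA, tag alone, normal protein and mutant protein. Divide every construct's viability, controls included, by its own line's reagent-only value. If a control falls below one in either line, keep reagent-only wells as the denominator and report the control alongside.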